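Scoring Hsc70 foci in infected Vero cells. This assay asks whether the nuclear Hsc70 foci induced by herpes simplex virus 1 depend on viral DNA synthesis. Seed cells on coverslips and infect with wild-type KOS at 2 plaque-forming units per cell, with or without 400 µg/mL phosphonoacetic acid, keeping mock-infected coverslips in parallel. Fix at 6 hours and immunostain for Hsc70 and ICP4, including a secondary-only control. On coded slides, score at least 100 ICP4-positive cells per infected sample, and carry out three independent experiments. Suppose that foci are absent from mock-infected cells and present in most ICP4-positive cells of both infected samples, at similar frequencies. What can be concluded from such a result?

I first wonder what phosphonoacetic acid does besides inhibiting the viral polymerase. At this dose it could affect host enzymes, but a side effect that impaired focus formation would matter only if foci were lost, and they persist. To mislead me, the drug would have to abolish the normal foci and induce lookalikes at a similar frequency, specifically in infected cells. That is far-fetched, and drug-treated mock cells would easily check for direct induction.

Could the drug simply have failed? KOS is sensitive, and 400 µg/mL is a strongly inhibitory dose when present throughout infection. The ICP4 stain also gives me an internal check, since untreated cells should develop large replication compartments, while treated cells should show diffuse staining or small puncta.

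Then I consider the antibodies. The viral Fc receptor can bind some IgG, particularly rabbit, and a secondary-only control would miss binding of the primary. However, that staining lies in the cytoplasm and at membranes, so it is a poor explanation for discrete intranuclear foci. Fixation and coverslips are shared with the mock cells, which have none.

I would conclude that infection induces nuclear Hsc70 foci and that their formation by 6 hours does not require viral DNA synthesis. By extension, it should not need mature replication compartments or strictly replication-dependent late proteins. This points to an earlier event, probably immediate-early or early gene expression, without identifying the protein responsible or showing that the foci have identical size and composition in both conditions.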